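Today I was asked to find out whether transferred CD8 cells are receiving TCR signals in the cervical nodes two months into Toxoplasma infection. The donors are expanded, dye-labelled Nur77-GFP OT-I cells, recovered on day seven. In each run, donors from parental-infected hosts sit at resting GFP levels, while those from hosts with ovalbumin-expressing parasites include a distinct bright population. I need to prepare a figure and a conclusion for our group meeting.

Can I take the reporter at face value? It misleads when expanded cells look equally green with and without antigen, hiding a response that only their division reveals. Here the parental controls are at baseline and the bright population appears only with ovalbumin, so GFP already distinguishes the infections.

I'll go ahead with the ordinary analysis. I'll set the threshold on parental donors, plot the percentage of bright cells per mouse, and compare groups with run as a block. I can report the increase as recent antigen-dependent TCR signalling.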